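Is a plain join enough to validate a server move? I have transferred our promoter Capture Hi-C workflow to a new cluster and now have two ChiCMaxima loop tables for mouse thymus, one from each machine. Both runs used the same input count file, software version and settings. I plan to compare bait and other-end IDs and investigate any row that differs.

Best answer: Loop tables come from finding peaks in a sparse sample of ligation products. Independent libraries sample different molecules, so their peaks can shift and may need matching within about 20 kb, a distance to check on your own replicates because labs' results vary. Your runs read one count file, so no sampling difference exists, and the calculation is deterministic. Go ahead with an exact full outer join and expect complete agreement. For any unmatched row, inspect dependencies, annotation files and numerical handling. Accepting nearby fragments could conceal a migration error.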